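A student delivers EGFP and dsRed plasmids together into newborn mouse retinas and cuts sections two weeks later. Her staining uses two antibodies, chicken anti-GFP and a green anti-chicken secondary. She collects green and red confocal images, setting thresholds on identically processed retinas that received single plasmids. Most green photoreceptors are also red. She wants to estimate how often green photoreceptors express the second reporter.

Question 1. When can staining create false overlap between these reporters?

Answer. It can happen when dsRed is detected with a rabbit anti-RFP that also recognizes EGFP. Cells containing only EGFP then show both colors, while cells containing only dsRed stay red. Evidence for this is limited to one antibody in cultured cells, and a fully stained EGFP-only sample reveals whether a given protocol is affected.

Question 2. Could that mechanism explain these photoreceptors?

Answer. No. Her only primary is anti-GFP, and its secondary is green. The red channel records dsRed's native fluorescence, and no anti-RFP is present to place a red label on EGFP. Her single-plasmid thresholds already account for background and spillover.

Question 3. How should she finish the analysis?

Answer. She should count as planned, dividing photoreceptors above both thresholds by all green photoreceptors in each retina, then summarizing across animals. The high overlap can be read as co-expression. She should describe it as detectable dsRed expression, since very faint native fluorescence may be missed.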